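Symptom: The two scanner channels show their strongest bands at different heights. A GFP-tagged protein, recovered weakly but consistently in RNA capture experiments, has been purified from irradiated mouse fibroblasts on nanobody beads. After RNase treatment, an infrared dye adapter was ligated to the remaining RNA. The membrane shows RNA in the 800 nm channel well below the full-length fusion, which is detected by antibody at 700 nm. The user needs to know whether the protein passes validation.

Likely causes: The RNA may be on a minor cellular form of the protein, a fragment made in the lysate or a different protein. A box drawn around the full-length band cannot separate these possibilities and may exclude real binding.

What to do:

1. Load inputs and pulldowns washed with 1 M NaCl. Include irradiated and unirradiated tagged cells, an untagged line and an established binder.
2. Scan full lanes in both channels, adding a tag scan sensitive enough to show faint species. Pair each RNA band with any tag band at that height. Neither should occur in the untagged line. Unpaired RNA signal may belong to a partner.
3. Check each position without UV. A tag band lacking RNA signal shows that crosslinked RNA and adapter did not create that species, but leaves open when it formed. For bands exclusive to UV, consider an RNA adduct or crosslinked partner and vary the RNase dose. Allow for the adapter itself slowing labeled molecules when you pair bands.
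4. Test for cleavage after lysis, the chief concern with a fast band. Incubate lysate for increasing times, compare extracts with and without protease inhibitors, and tag the opposite terminus. Accumulation, suppression by inhibitors or loss on retagging points toward a fragment.
5. For each species, calculate (RNA fluorescence − background) / its own unsaturated tag fluorescence. Using total tag understates a form making up fraction f by a factor of 1/f. Take cellular proportions from the input, as purification can skew them.
6. Where a mutant or treatment improves RNA capture, check that it raises both the minor species and its fluorescence.

Interpretation: Report a binding subpopulation only when the matched signal depends on UV and the tag, and cleavage in the lysate is excluded. Evidence for this pattern is limited, so confirm identity by denaturing repurification and mass spectrometry. A dark full-length band may still bind RNA, because fluorescence depends on ligation efficiency too.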